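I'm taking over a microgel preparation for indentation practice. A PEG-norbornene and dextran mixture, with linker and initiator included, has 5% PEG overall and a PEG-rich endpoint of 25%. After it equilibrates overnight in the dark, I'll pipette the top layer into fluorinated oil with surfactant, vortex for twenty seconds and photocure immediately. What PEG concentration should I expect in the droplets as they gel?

Quoting a settled composition for a freshly shaken liquid gives me pause, because agitation can undo a separation. When PEG and dextran phases are vortexed together and cured at once, the pellet's polymer content tracks overall PEG instead of the endpoint, apparently because the two watery phases partly merge.

For that to happen, though, there must be a PEG-poor aqueous phase to merge with. Mine stays behind in the first tube. The top layer meets only fluorinated oil, which dissolves next to no water or PEG, so vortexing just divides it into smaller portions of the same liquid.

I expect about 25% PEG at gelation, before any swelling in the washes. I'll use the tie-line value, and check that a drop of the top layer cures before emulsifying, since linker may be lost to the dextran layer.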